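A brown well in a Legiolert tray is counted as Legionella pneumophila. Other waterborne bacteria can produce the same change, however, and when one settles in a tap, repeated testing suggests a stubborn Legionella problem at that outlet.

Pancreatic stellate cell cultures can mislead too. Mesothelial cells from the organ's covering carry the customary stellate markers, so a mixture is declared pure and its behaviour ascribed to one cell type. Both identifications accept more than their names promise.

**Exercise.**

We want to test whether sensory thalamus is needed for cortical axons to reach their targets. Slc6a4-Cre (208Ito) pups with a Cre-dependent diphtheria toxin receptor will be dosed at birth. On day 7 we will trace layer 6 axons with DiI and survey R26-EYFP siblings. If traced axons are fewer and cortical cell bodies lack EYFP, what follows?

**Solution.** The selection is being certified under conditions different from those of its use, so unnoticed populations may be included. The driver corresponds to the brown well or stellate marker, and layer 6 to the extra cells. Axons missing because their neurons were killed would exaggerate the thalamus's role in guidance.

No guidance role is established. Recombination lasts, but detectable fluorescence may not, so endpoint negativity does not demonstrate survival. Layer 6 is weakly labelled at birth, and about half its Tbr1-positive neurons are lost, probably to the toxin itself. Map the reporter at birth and stain for death daily, including the short-lived peak on days 5–6. Then repeat the tracing with the receptor electroporated into thalamus at embryonic day 11.5.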